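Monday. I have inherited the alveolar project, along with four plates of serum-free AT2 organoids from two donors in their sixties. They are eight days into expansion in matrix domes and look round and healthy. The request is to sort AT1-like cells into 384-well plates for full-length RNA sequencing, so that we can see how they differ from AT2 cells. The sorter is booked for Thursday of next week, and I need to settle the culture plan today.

Most people would pull the CHIR and growth factors, add a LATS inhibitor and admire the staining. But I need living singlets, and adult organoids handled that way can become tight, vacuolated lumps that only come apart in pieces. I could end up sequencing damage.

AGER comes on without that withdrawal, so I'll keep every expansion ingredient. This Thursday I'll add TRULI, provisionally 10 µM, then feed on Saturday and Tuesday. That gives me seven days.

I should start early on sort day. Even these organoids may take thirty minutes in warm TrypLE. I'll pipette and look every four minutes, quench cold once they're mostly single, and spin at 400 × g for five minutes.

I expect leftover AT2 cells, and I'll describe the AGER-positive ones as largely transitional. Neither improved viability nor surface AGER sorting is firmly established, so I'll rehearse on spare domes, counting live positive singlets and comparing with whole organoids stained for AGER and SFTPC. I also need to check our recipe, since EGF in place of heregulin-1 would need piloting.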